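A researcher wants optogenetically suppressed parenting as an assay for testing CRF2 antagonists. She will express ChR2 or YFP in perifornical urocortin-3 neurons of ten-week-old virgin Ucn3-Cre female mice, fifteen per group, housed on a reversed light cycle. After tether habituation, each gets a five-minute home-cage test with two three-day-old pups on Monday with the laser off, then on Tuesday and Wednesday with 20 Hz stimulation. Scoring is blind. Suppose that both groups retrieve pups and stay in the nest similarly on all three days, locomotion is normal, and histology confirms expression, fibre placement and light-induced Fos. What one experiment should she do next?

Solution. An antagonist assay needs a dependable loss of parenting to reverse, so the task is to find the most likely reason that none appeared.

Failed stimulation is a weak candidate. Expression, placement and light-induced Fos show that the neurons were recruited. Fos does not prove peptide release, but 20 Hz is a reasonable frequency for that purpose, and nothing yet points to a better one. Disturbance from the tether or light also explains little, because the animals were habituated, moved normally and cared for pups. Limited power could conceal a subtle change, but fifteen per group with blind scoring should reveal an effect large enough to support drug testing.

The order of testing deserves more attention. Monday differs from the stimulation days in pup experience as well as in laser status. Every female had already met and retrieved pups before her neurons were first driven. In virgin female mice, contact with pups promotes later maternal behaviour, and a circuit that biases an undecided animal towards avoidance may have much less influence once caregiving has begun. Five minutes is a short exposure, so this is a hypothesis, but these females did perform the behaviour during it. The YFP group cannot resolve the issue because it received the same experience, and Wednesday only adds more. Suppression in a pup-naive female has never been tested here.

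She should run a fresh cohort of pup-naive ChR2 and YFP virgins with stimulation on during their very first pup encounter. Group size, light settings, habituation and scoring should stay the same, with no baseline test or screening with pups beforehand. Retrieval latency and nest time should be compared between groups in that session.

Prior exposure is the best available explanation, though far from certain. Clear suppression would give her a first-encounter assay in which antagonists are tested in separate animals. Another null result would be good reason to abandon this stimulation protocol as the basis for the drug work.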